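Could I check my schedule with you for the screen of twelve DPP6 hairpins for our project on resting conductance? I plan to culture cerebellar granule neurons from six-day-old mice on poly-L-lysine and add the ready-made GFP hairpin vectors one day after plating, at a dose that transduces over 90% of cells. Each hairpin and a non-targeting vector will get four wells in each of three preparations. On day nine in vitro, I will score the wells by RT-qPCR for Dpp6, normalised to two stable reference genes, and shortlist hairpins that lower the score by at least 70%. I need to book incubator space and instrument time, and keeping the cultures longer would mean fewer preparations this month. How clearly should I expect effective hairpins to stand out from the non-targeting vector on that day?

Day nine allows eight days after transduction, so the first issue is whether knockdown could still be incomplete. Assuming lentiviral or similarly efficient vectors, hairpin expression and transcript depletion usually develop within several days. DPP6 protein already in the membrane could persist longer, but the screen measures mRNA, so slow protein turnover cannot hide an effective hairpin.

A weak control signal would also blur the comparison. However, granule neurons express Dpp6 well as part of their Kv4 channel complexes, and they should be sufficiently differentiated by day nine. Any rise in expression during maturation is accounted for by comparing wells of the same age. Glia could dilute the signal, but neurons should dominate both the culture and its Dpp6 mRNA, while two stable reference genes correct for differences in input.

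Untransduced cells set a floor on the score. At 90% transduction, a hairpin removing 90% of the transcript in each transduced cell leaves 0.10 + (0.90 × 0.10) = 0.19 of the control level, an 81% reduction. Passing the cutoff requires about 0.70 / 0.90 = 78% knockdown per transduced cell, which is demanding but achievable for a good hairpin.

Measurement noise is unlikely to conceal that. With efficient amplification, a 70% reduction shifts the normalised signal by log2(1 / 0.30), or about 1.7 cycles, whereas replicate wells typically differ by a few tenths of a cycle. Four wells in each of three preparations should resolve such a shift comfortably, although hairpins near the cutoff may be difficult to rank.

The day-nine schedule should therefore be booked as planned. Effective hairpins can be expected to stand out clearly, at roughly 10–30% of the non-targeting level. Confidence in that separation is high, although how many of the twelve will qualify is uncertain. Longer culture is unlikely to repay the loss of preparations.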